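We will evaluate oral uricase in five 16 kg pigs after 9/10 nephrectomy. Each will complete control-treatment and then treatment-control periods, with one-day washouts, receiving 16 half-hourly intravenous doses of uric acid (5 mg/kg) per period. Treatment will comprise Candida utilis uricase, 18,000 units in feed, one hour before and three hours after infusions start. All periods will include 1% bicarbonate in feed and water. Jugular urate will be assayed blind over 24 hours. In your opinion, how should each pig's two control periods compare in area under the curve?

The two controls are the first and fourth periods, so only the second follows earlier urate loads and enzyme treatment. Residual urate would raise its curve, while residual uricase would lower it. Is one day enough to clear both?

Each load totals 80 mg/kg, about 1.3 g, and ends at 7.5 hours. The remaining sampling time plus washout leaves roughly 40 hours before the next infusion. Unlike humans, pigs have their own hepatic uricase, so even after nine-tenths nephrectomy they should clear the load within hours, well inside that interval.

The last enzyme dose precedes the next period by roughly 45 hours. Oral uricase is a large protein that is not appreciably absorbed, and it is digested and carried along the gut, so little useful activity should remain. Bicarbonate is given throughout and favors neither control.

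Carryover should therefore be negligible. Each pig's two control periods should start from similar low baselines and give about the same area under the curve, within ordinary day-to-day variation, and they can reasonably be averaged for comparison with treatment.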